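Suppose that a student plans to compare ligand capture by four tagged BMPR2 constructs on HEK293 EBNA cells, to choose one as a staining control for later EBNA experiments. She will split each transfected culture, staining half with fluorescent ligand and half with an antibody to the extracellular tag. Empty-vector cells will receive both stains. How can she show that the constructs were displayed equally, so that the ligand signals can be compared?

Start with what makes an intact cell fluoresce. With saturating antibody and an equally accessible tag, the mean signal is F = B + kR, where B is background, R is the mean number of surface receptors and k is the signal per receptor.

Empty-vector cells carry no tag, so they supply B. Subtracting it leaves kR. Staining and instrument settings are shared, so k cancels when one construct is divided by another:

Relative display = (F for the construct − B)/(F for the reference construct − B).

Here R belongs to the cells that were stained. That becomes a problem when good display in a production line is used to declare a variant functionally normal, since such a variant can still fail a signalling assay in another line. That sort of claim needs confirmation in disease-relevant cells.

The student, however, measures display and capture in halves of the same culture, and will use her chosen construct in that same host. The ratio is exactly the quantity she needs. She should calculate it in EBNA as planned, take values near one as equal display, and compare the ligand signals.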